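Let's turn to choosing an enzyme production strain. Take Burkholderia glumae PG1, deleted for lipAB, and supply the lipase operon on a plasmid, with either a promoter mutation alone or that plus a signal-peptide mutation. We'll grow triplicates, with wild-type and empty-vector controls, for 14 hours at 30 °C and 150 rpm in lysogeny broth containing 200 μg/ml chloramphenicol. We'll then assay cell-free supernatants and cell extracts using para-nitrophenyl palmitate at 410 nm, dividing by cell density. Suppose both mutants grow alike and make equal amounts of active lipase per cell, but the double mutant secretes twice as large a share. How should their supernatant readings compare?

If total active lipase per cell is equal and the secreted share doubles, I expect twice the supernatant activity per unit cell density. If that prediction failed despite good controls, where would I look?

I'd first suspect the assay, because neither the empty vector nor the wild type shows that it stays linear at plasmid-driven enzyme levels. Para-nitrophenyl palmitate is a poorly soluble, emulsified substrate, and a strong supernatant could exhaust it or exceed the photometer's range, compressing the ratio. That would take substantial saturation, which initial rates at two dilutions would readily reveal and avoid.

Next I'd wonder whether lysis could masquerade as secretion, since the empty vector has no LipA to leak. To distort a twofold difference, leakage would have to rival real export. With equally growing cultures at 14 hours, and an enzyme using its native foldase and secretion machinery, I think that unlikely. Secreted lipase could also stick to cells or flasks, but the signal peptide is cleaved off, so both strains release the same mature protein and should lose similar fractions.

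So I expect the double mutant's supernatant to read about twice as high, as an initial rate at 410 nm divided by cell density, after subtracting the empty-vector background. Its cell extract should read lower by the corresponding amount, leaving the volume-corrected total unchanged. For illustration, secreted shares of 20% and 40% would leave 80% and 60% in the cells. The double mutant would be the better strain for harvesting lipase from the medium.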